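Dear student,

What do short genes share with the undersides of leaves? Yeast run-on assays estimate transcription by labelling RNA as it grows. Short genes rank higher than independent measurements of their polymerases justify, possibly because those enzymes travel downstream during the labelling step.

Likewise, infrared indices of water content can rate a wheat leaf's lower face wetter than its upper face, probably because tissue structure or composition also affects reflectance. Each comparison rewards an incidental trait along with the intended one.

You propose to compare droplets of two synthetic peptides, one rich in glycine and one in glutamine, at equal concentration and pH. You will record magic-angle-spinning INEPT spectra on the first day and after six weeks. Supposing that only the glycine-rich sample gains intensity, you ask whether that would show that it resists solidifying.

Your samples may differ in such a trait as well, and the one with more of it would win unfairly. Here it is speed of motion, which raises INEPT as shortness raises a gene's rank. You might call a peptide resistant when it has formed just as much solid.

In protein droplets, INEPT can intensify and sharpen while solid is accumulating, probably because the remaining liquid protein tumbles faster. Laboratories disagree on how general this is, so treat it as a possibility to check in peptides.

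Add cross-polarization to detect rigid material in both samples, beginning at packing, since solid may form within hours. Follow each signal on its own curve, continuing after the rigid one plateaus. Compare linewidths, and use measured proton and carbon T2 values to correct INEPT areas for transfer losses before you rank the peptides.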